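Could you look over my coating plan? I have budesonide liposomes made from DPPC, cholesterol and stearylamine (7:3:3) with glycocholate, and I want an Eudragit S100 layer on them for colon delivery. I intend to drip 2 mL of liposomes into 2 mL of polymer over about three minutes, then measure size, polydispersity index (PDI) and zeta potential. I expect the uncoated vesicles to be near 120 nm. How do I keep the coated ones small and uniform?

The main change is to deliver those 2 mL in eight seconds, which is 250 µL/s. These liposomes come out smaller and more uniform when they enter the polymer rapidly, although I can't promise by how much. Your drip is about 11 µL/s. Doubling or halving it would reveal little, because rates between 5 and 50 µL/s give similar results.

Measure the uncoated liposomes first, and adjust them to 5 mM lipid. Have the S100 at 2.5 mg/mL in 100 mM phosphate, pH 8, on ice and stirring at 1000 rpm. Inject the liposomes and leave them stirring for 30 minutes.

From a 120 nm start, a good coat should give roughly 160 nm and a PDI just over 0.1. Judge quality on those two readings, since zeta potential turns negative at either speed.

Should clumping persist, maintain the stirring and dilute the liposomes, then try S100 both below and above 2.5 mg/mL. A shortage of polymer causes aggregation, but extra does not always help. For your first batch, use the recipe above with the eight-second injection.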